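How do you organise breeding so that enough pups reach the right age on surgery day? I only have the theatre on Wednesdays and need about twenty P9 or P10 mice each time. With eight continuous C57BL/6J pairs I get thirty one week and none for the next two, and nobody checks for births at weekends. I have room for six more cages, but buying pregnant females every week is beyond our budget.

I'd switch to weekly timed matings, because continuous pairs conceive at postpartum oestrus and keep their own schedule. C57BL/6J gestation is about 19 to 19.5 days, so pair on Monday afternoon and separate on Wednesday morning. Most births will fall on Sunday or Monday nearly three weeks later, giving P10 or P9 on the Wednesday of the following week.

Aim for four litters weekly, allowing five or six survivors each. Start with eight to ten females, give them soiled male bedding on Friday, and favour those visibly in oestrus. Check plugs both mornings and reuse females that have not gained about 2 g after ten to twelve days.

Space is the catch. Fourteen cages allows roughly four stud males, six cages of paired, same-week dams and four holding cages, so two females per male is your practical limit and some weeks will fall short. If so, try larger fortnightly batches or occasional bought dams.

For weekend births, check late on Friday and early on Monday, then again on Tuesday. Age Monday's finds against a pup development chart and set a weight window for surgery, around 4.5 to 6 g. Convert the pairs gradually, since the first timed pups take a month, and shift pairing by a day if births run early or late.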